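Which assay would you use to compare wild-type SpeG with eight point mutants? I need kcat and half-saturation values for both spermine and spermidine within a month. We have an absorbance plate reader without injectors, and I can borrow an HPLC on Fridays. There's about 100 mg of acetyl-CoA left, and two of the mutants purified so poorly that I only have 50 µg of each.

I'd use a stopped DTNB assay in 96-well plates. It needs no injectors and keeps DTNB away from the working enzyme.

- Run 50 µL reactions in 50 mM Bicine, pH 8, with 20 mM NaCl, 0.01% Triton X-100 and 1 mM acetyl-CoA, without reducing agents.
- Keep the test polyamine in every enzyme dilution (4 mM initially, 0.4 mM in a 40× stock), counting the 10 µM carryover. Plain buffer can leave SpeG much slower and harder to saturate, so check both ways on wild type.
- Preincubate consistently at each polyamine concentration, then add acetyl-CoA by multichannel.
- Stop with 50 µL of 6 M guanidine hydrochloride, add 100 µL of 0.5 mM DTNB at pH 8, and read at 412 nm against CoA standards.
- Scout 0.1 to 100 nM enzyme over 1 to 10 minutes, staying below 10% conversion.
- Test twelve polyamine concentrations, initially 10 µM to 5 mM, with wild type and enzyme-free blanks on each plate. Fit sigmoidal curves with the Hill equation.

Triplicates total about 650 reactions and 30 mg of acetyl-CoA, leaving plenty for controls. At 10 nM, each well takes roughly 10 ng of protein, so 50 µg is ample. Optimise on wild type first, and report kcat as apparent unless doubling acetyl-CoA changes nothing.

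Continuous DTNB is quicker if its rates match the stopped assay for each variant. Save Fridays for checking nearly inactive mutants by HPLC, following CoA at 260 nm.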